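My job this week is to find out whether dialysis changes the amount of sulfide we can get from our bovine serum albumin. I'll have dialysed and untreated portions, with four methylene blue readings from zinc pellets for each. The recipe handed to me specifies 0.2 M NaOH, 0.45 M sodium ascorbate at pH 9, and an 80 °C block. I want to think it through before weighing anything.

What is the ascorbate for? Albumin already sheds sulfide in hot base, and this very combination recovers much less than base alone. I'd be hunting for a difference with a needlessly weak signal. Perhaps it buffers the NaOH, or perhaps it hampers recovery. Skipping it solves my problem either way.

I'm rewriting the recipe with no reductant and roughly 0.2 M trisodium phosphate for better precision. Late zinc loses most of the signal, so I'll add zinc acetate first, close the tubes and then heat for 45 minutes at 95 °C.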